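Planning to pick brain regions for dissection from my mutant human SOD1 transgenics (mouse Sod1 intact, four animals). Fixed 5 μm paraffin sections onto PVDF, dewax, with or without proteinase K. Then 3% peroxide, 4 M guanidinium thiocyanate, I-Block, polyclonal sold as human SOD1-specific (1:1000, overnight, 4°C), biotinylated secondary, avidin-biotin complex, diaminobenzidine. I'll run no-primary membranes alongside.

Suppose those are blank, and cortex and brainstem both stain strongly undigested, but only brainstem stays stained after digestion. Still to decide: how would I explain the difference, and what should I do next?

Let's follow the SOD1. Fixation holds both dispersed and aggregated protein in the section, and the undigested blots tell us that both regions reach the membrane with plenty of antigen. Proteinase K cuts accessible protein into fragments that wash away, leaving protected material. Guanidinium then exposes its epitopes, and the antibody and DAB report what remains. Blank no-primary membranes exclude endogenous biotin, peroxidase and secondary binding.

They don't test the primary, so could we be seeing mouse SOD1 or another protein? Some cross-reaction could add to the undigested signal, but mouse SOD1 is present in both regions and the transgene product usually far exceeds it. To explain our result, the cross-reacting material would have to be both protease resistant and selective for brainstem. That is much less likely than mutant SOD1 accumulating in a vulnerable region.

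Could ordinary SOD1 simply be left undigested? Folded SOD1 is tough, and brainstem is rich in myelin, but these are thin, solvent-extracted sections, and strongly stained cortex clears under the same treatment. Granular staining concentrated around motor nuclei would further argue against uneven digestion.

Our best explanation is that both regions express human SOD1, but brainstem contains a protease-resistant, probably aggregated pool that is absent or below detection in cortex. We should dissect brainstem as the positive region and cortex as the comparison, using unfixed tissue from matched animals, and confirm by detergent fractionation and SOD1 immunoblotting or a filter trap. Including a non-transgenic littermate will check the antibody at the same time.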